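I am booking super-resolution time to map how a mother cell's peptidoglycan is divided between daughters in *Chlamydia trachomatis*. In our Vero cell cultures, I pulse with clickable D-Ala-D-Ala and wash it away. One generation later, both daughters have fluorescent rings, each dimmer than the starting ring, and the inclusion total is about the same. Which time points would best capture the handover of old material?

The natural choice is to sample across one division, but those rings may be newly built from leftover probe. Washing and excess unlabeled dipeptide do not reliably prevent this. Before booking, confirm that 125 µM MP265 stops labeling, then chase with it beside a vehicle control, following total inclusion fluorescence for an hour. Wash it out and fix after another 30 and 60 minutes without probe. If rings fade and return, your label cannot be read as inherited wall. Proceed with the inheritance map only if label persists under the block.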